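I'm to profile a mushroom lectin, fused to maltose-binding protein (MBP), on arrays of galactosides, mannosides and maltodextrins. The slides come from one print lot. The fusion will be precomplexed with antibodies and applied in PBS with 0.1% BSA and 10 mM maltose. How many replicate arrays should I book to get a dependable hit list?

Variation between printings would be the usual worry, but a single lot takes care of that. I'm less easy about asking a dissolved competitor to keep a site away from tighter ligands packed on a surface. A huge excess over its Kd can still lose that contest, probably helped by clustered proteins holding on at several points. Such an error repeats faithfully in every replicate.

Here maltose, at about 10,000 times its Kd, can leave MBP on maltotriose and longer chains. More arrays would only make me surer of a starch specificity that belongs to the tag.

So I'll change the competitor before adding replicates. Maltotriose binds MBP about sixfold more tightly and clears those signals. I'll preincubate for 15 minutes and bind in 10 mM maltotriose, with 1 mM in every wash. Alongside duplicate fusion arrays, I'll book two for MBP alone at matched molarity and detection, with and without maltotriose. A hit must be positive in every replicate spot and negative with the blocked tag.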